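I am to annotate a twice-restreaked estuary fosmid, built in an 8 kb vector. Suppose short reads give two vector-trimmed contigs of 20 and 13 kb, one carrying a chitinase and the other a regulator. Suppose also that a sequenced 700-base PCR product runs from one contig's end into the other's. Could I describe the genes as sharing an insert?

Restreaking answers the usual concern about mixed colonies. Still, I am treating one object as one unit, and hidden mergers make such counts too low. Clustering neural responses can similarly undercount encoded variables, probably partly because related groups blend.

In fosmids, two contigs can be separate inserts between two full vector copies, concealed by assembly and trimming despite a normal combined length. That would make my genes false neighbours. But this arrangement needs a backbone at both joins between the contigs. My PCR product would cross one join in 700 bases, leaving no room for 8 kb of vector.

So the ordinary single-insert reading applies. I'll close the gap with the PCR sequence, annotate the joined contig, and report both genes on one insert.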